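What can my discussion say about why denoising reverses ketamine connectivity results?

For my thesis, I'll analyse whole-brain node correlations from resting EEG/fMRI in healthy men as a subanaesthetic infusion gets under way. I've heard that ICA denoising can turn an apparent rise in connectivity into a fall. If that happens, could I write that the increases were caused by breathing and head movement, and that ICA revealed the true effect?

The same early ketamine scans give mostly increases after tissue or physiological regression, and far more changes, mostly decreases, after independent component analysis (ICA) denoising. That establishes dependence on cleaning, but your sentence goes further than the evidence.

Ketamine probably adds motion or physiological artefacts that survive conventional regression, look like stronger connectivity and are reduced by ICA. Yet components labelled as noise may carry neural signal, so removing them could erase real increases or exaggerate decreases. With midazolam, ICA weakens fMRI increases even though EEG power connectivity rises widely, so it isn't automatically the more accurate choice.

You can test one rival explanation directly, namely that adding lots of regressors is enough.

1. Fit your usual tissue or physiological model, with 24 motion terms and a 0.01 Hz high-pass filter. Keep those settings throughout.
2. Identify noise components with a classifier such as FIX, and refit with their time courses added.
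3. Phase-randomise each added regressor until its correlation with the original is below 0.1. Fit a third model using these in place of the ICA regressors.
4. Run the same drug contrast on all three, and compare the balance of significant increases and decreases.

Agreement means the direction doesn't depend on this choice. A similar shift with ICA and the surrogates suggests nonspecific signal loss. A shift with ICA alone, which is what you should expect, means the components' content matters, whether artefactual or neural.

In that case you could write: "The predominant direction depended on the clean-up and was not explained by regressor count alone. ICA probably reduced drug-related artefacts, but may also have removed neural signal."

Describe it as a change in the overall balance, since individual connections need not flip sign. Try ICA first as your working analysis, and put the conventional and surrogate results beside it in the main text.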